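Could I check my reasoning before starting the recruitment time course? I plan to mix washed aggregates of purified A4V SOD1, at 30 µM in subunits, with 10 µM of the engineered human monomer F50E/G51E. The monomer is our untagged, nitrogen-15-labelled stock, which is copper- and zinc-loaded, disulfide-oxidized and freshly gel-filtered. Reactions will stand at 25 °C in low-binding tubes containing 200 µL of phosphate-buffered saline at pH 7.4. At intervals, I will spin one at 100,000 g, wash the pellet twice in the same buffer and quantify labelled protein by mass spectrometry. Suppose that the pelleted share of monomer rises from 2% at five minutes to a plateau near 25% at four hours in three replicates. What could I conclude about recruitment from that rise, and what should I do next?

A pelleting assay reports recruitment provided that the labelled protein would otherwise stay soluble, so I first ask whether this monomer could sediment unaided. Monomeric SOD1 is associated with aggregation, but chiefly when it lacks metals and its disulfide. Yours has both, is freshly gel-filtered and stands unshaken at 25 °C and neutral pH. Independent aggregation within four hours seems unlikely.

Could the signal be trapped liquid or protein on the tube? Two washes and low-binding plastic argue against both, and carryover should already be present at five minutes. It would not readily explain a climb from 2% to 25%. The nitrogen-15 label also separates the monomer from A4V in the spectrum, so I would accept time-dependent association with the aggregates.

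What I hesitate over is reading that as seeded growth. That interpretation comes from substrates that unfold readily enough to adopt the aggregate's structure. The features keeping your monomer soluble also make it reluctant to convert. It might instead bind while still folded to sticky aggregate surfaces, and the mass spectrum would look the same. Pairing through the native dimer interface is less plausible, since the two glutamates disrupt it.

Does the plateau help? It represents 0.25 × 10 = 2.5 µM monomer, or one per 30 ÷ 2.5 = 12 aggregate subunits. That is too much for simply capping long fibrils, but it fits saturation of surface sites. It could also reflect a binding equilibrium, or exhaustion of a susceptible minority, perhaps incompletely metallated molecules. That last possibility is only a risk, but it would change which species you say is recruited.

I would run the time course as planned, with one follow-up at the plateau: give the supernatant fresh aggregates, and give the washed pellet fresh labelled monomer. Limited sites predict renewed uptake from the supernatant and little extra on the old pellet, whereas an exhausted minority predicts the reverse.

I am fairly confident the rise would mean wash-resistant recruitment onto aggregates, and I tentatively expect limited sites. I would not claim templated misfolding or elongation from it.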